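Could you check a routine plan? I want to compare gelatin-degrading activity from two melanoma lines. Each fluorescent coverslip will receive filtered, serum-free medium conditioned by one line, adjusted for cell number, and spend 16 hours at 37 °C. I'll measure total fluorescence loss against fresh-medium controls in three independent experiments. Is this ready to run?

A field-wide total makes me ask whether it blends sources that respond differently, since a steady source can bury a changing one. That is how a kinase's effect on a few protein complexes disappears among all the unbound ones. With cells growing on gelatin, digestion underneath them can similarly obscure a larger change farther away, probably due to released protease.

But that takes cells on the coverslip, and yours will receive only filtered medium. There is no under-cell compartment, and nothing can crawl about leaving footprints. Go ahead with total fluorescence loss, subtract the fresh-medium control, and report the result as activity in conditioned medium.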